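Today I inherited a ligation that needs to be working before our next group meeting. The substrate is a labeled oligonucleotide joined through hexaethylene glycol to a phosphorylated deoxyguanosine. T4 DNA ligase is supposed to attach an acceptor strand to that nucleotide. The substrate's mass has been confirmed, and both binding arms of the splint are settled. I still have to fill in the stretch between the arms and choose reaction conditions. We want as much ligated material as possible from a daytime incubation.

Most people would first fill the stretch with about six adenines, expecting a neat stack to stand in for the missing helix. That stiffness is the likely trouble, because it can hold the nucleotide's pairing site beyond the tether's reach.

The tether extends to 24.5 Å and typically spans 0.79 of that, or about 19 Å. Stacked bases span √[(3.3m)² + (20 sin(17.3° × m))²] Å, where m is their number plus one. Six need about 29 Å, whereas two need 18.6 Å. I will therefore order two thymidines. If I ever need six, they must be thymidines too, since these can loop out and should give tens of times more product than adenines. Looping is an inference, so I will confirm my choice against neighboring lengths.

I will incubate 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor at 20°C, keeping ATP at or below 33 µM. On a denaturing gel time course, mostly unreacted substrate will point to the spacer. Adenylate, about one nucleotide higher, will call for less ATP, a pairing check or more time.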